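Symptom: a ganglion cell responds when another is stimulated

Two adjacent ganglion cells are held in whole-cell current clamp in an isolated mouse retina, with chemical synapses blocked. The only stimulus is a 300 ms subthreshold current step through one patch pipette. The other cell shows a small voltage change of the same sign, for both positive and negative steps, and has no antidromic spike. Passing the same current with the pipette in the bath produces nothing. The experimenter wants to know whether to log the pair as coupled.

**Likely cause:** Current is passing between the cells through gap junctions.

**What to rule out:** Apparent spread of excitation can mislead when the entire optic nerve is shocked. The brief firing that follows can survive gap-junction blockade and may reflect altered intrinsic excitability, even with a clean bath control. Here, however, a small current enters a single cell and no nerve volley occurs. That concern does not apply, and the transfer of negative as well as positive steps is the ordinary signature of an electrical connection.

**Action:** Measure coupling in the normal way.

1. Balance the bridge so that the voltage drop across the pipette does not inflate the injected cell's response.
2. Average repeated negative steps and measure the steady voltage change in each cell.
3. Divide the neighbor's voltage change by that of the injected cell to obtain the coupling coefficient.
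4. Swap the cells' roles and repeat.

Log the pair as electrically coupled and give both coefficients. The path may be direct or may run through an intervening coupled cell.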